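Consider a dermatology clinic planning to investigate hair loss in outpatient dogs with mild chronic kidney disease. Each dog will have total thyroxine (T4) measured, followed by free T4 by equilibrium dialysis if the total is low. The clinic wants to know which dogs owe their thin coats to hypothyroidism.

Start from acutely ill dogs without hypothyroidism. Their free T4 is nearly always normal when total T4 is normal, but can be low when it is low. Averaging both groups therefore overstates reliability in the second, which is the group this clinic will test.

The error rate varies between laboratories and is uncertain in mild chronic illness. It follows that the clinic needs its laboratory's figures for comparable dogs with low total T4, and that low results need confirmation. Retesting after recovery requires an illness that resolves, so here, repeat the panel with thyroid-stimulating hormone and weigh the clinical signs before prescribing.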